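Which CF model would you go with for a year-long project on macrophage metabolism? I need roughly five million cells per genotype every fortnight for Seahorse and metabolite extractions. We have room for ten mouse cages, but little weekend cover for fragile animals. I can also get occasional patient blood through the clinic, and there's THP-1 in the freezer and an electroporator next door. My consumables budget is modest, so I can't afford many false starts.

I would use bone marrow-derived macrophages from LysM-Cre Cftr floxed mice. Myeloid deletion avoids the obstruction that kills ordinary knockouts, which suits your weekend cover, and primary cells are more informative metabolically than a leukaemia line. Avoid the gut-corrected FABP-hCFTR knockout, because its macrophages express human CFTR despite the intestinal promoter. How much function this restores is uncertain, but it could hide your phenotype.

One adult typically gives 20 million or more macrophages after seven days in 20 ng/ml M-CSF, so one mouse per genotype per fortnight is ample. Allocate about three cages to breeding and seven to stock. Breed so that floxed mice and their Cftr wild-type littermates each carry one Cre copy, and use sex-matched pairs at 8 to 12 weeks. Deletion can be incomplete, so first measure it by genomic qPCR in your differentiated macrophages.

The main risk is the three to four months needed to establish the colony, or longer if you cross the lines yourself. Ask the supplying lab for leg bones shipped overnight on wet ice so you can start immediately. Freeze spare marrow in 90% serum with 10% DMSO to cover breeding gaps, remembering that repeat thaws from one mouse are not biological replicates.

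The alternatives each have a place:

- Patient blood is best saved for confirming your main findings. A 20 ml sample often yields only a few million macrophages, and most patients now take modulators, so record treatment and collect matched controls.
- CRISPR knockout THP-1 cells are the fallback if mice are unavailable. Electroporate Cas9 ribonucleoprotein and compare pools from two independent guides, since clones vary metabolically. CFTR expression is very low and PMA itself alters metabolism, so a false start is more likely.
- F508del mice are preferable if your question concerns misfolded protein, though some strains need more intestinal care. Check that they do not also carry the rescue transgene.

To contain costs, use one large batch of L929-conditioned medium in place of recombinant M-CSF and one serum lot all year. Titrate Seahorse seeding once, starting around 50,000 cells per well in the 96-well format, and allow about a million cells per metabolite extraction. Avoid using CFTRinh-172 as your model, because it affects mitochondria independently of CFTR.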